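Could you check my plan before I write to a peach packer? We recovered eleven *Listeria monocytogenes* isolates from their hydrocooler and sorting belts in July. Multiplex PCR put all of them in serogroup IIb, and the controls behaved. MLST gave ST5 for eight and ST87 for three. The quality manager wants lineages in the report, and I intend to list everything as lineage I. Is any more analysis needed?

Go ahead and report lineage I. A IIb result deserves a second look when the genotype is unfamiliar, because lineage III can carry the ORF2819 marker too and may be plentiful where fruit is packed. Such an isolate can need a sequence tree to place it.

Yours, however, are ST5 and ST87, both well-established lineage I types. MLST has already settled the question, and the PCR agrees. List the sequence type, PCR serogroup and lineage for each isolate, and send the report. You need no tree or further sequencing.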